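Seeing no clear zone, no dead-cell stain and no loss of colonies, you might say that a yeast ignores the killer strain beside it. Wait longer, though, and a raised white ring of elongated cells may appear. Your three tests all asked whether growth or survival suffered, and none examined shape.

Or take resting cells recovering from DNA damage. Two markers, 53BP1 and γH2AX, vanish, and you announce repair. In some mutants the breaks are still there, possibly because the one pathway behind both markers has stopped reporting them. In both examples, the witnesses agree because they have the same restricted view.

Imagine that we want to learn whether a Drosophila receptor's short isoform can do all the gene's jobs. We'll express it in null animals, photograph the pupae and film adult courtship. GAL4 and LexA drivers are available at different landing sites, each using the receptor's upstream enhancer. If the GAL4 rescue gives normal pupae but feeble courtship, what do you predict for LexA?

Before predicting, find what travels from one experiment into the next, because its errors travel with it. Here it is the enhancer, which links our drivers as survival links the yeast tests and signalling links the markers. If it suppresses courtship, LexA should disappoint as well. We would then be tempted to say that courtship needs the long isoform, or other neurons, when it might need neither.

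Our case differs in that looking harder at the same animals won't help. A gene's own enhancer fragment can create a defect in one trait while another is fully rescued. It might soak up scarce transcription factors, but that is untested. So film otherwise normal flies carrying each driver with no effector, at the rescue copy number, beside matched flies with no driver. Then remove the fragment from the design, and express the short isoform from an unrelated enhancer that you have shown to cover the candidate neurons and to leave courtship normal by itself.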